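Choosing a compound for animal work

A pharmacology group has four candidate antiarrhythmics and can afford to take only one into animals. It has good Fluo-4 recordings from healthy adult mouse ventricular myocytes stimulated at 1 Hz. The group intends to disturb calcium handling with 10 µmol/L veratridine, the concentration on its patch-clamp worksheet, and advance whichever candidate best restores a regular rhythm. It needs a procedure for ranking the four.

A ranking made at 10 µmol/L could dismiss all four candidates, because the cells would probably be irreversibly overloaded with calcium before any could act. Whole-cell voltage clamp fixes voltage and dialyzes sodium. In an intact cell, a few persistently open channels can prolong depolarization and add sodium with each beat, so that sodium/calcium exchange favors calcium loading. This probably explains why about 20 nmol/L can provoke extra transients within minutes, and why channel potency can overstate the dose a hundredfold or more. Establish a survivable challenge before ranking anything.

1. Load cells with 1 µmol/L Fluo-4 AM for 30 to 60 minutes. Pace at 1 Hz, about 10% above threshold, and image under dim light at 20 Hz or faster. Keep only stable cells without unpaced events.
2. Try veratridine near 20 nmol/L, expecting a response. Reduce it if cells approach hypercontracture, and increase it in small steps if they remain regular. Select a dose that sustains extra events while cells survive the full protocol. The starting value rests on limited evidence from male mouse cells, so this pilot is essential.
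3. Record each cell at baseline, in veratridine, in veratridine plus one candidate, and in veratridine again. Superfuse each treatment for more than two minutes.
4. Acquire the final 50 seconds continuously, log the stimuli, and count peaks that coincide with none. Averaging transients can hide these peaks.
5. Compare counts within cells and calculate suppression as 1 − (mean count with veratridine plus candidate)/(mean count with veratridine alone). Rank candidates by this value and its uncertainty. A useful compound may only halve the count.
6. Require events to return on removal, and test each candidate alone on normal transients. Confirm that 10 µmol/L ranolazine reduces events.

Before calling the winner a selective late current blocker, measure late current, peak current, and sodium/calcium exchange separately.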